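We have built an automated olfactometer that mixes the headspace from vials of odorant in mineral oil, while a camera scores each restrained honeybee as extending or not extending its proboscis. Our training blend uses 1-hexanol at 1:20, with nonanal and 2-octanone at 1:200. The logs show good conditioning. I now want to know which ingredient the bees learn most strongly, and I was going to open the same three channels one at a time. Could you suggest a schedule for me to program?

Reusing those vials could make a poorly learnt ingredient look as well remembered as the best one. Your camera records only yes or no, and a strong stimulus can produce a yes from a faint memory. Setting all channels to 1:200 may leave the same ceiling. The essential change is to test every ingredient about tenfold below your lowest training concentration.

1. Load vials of each odorant at 1:2000, 1:200 and 1:20.
2. Establish with other bees that each odorant can be learnt and told apart at 1:2000. Otherwise a missing response might only mean that it went undetected.
3. Run a pilot. The tenfold guideline rests on little evidence and comes from hexane on filter paper, whereas oil releases odorants differently. Go weaker if all ingredients equal the blend, or try between 1:200 and 1:2000 if responding disappears.
4. Condition 30 or more bees per blend. Program three rewarded trials at ten-minute intervals and a fourth the following morning.
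5. Deliver single odorants without reward, working upwards in concentration and shuffling them within each level. Insert a rewarded blend trial between tests to limit extinction, feeding for just 0.5–1 second to keep the bees hungry. Retain bees that go on responding to the blend, and state how many you drop.
6. Repeat with nonanal dominant, with 2-octanone dominant and with equal ratios. An advantage caused by concentration should follow the dominant ingredient.
7. Use Cochran's Q, followed by McNemar comparisons with the blend at 0.05/k for k comparisons, which is 0.0056 for your nine. Publish the response proportions as well, because failing to find a difference does not demonstrate equality.

Later, stronger tests come after more training, so assign separate bees to each dilution if you need to untangle those effects. Do not carry the ranking over to other blends, or infer it from how well each odorant is learnt alone.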